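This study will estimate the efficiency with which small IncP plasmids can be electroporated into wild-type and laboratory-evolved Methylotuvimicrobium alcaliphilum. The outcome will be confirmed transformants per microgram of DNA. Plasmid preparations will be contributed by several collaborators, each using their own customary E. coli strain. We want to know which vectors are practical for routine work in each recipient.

The E. coli source will be fixed before vectors are compared. A plasmid that produces colonies in this species when made in Dam⁺ Dcm⁺ TOP10F produces none when made in Dcm⁻ C2523 or Dam⁻ Dcm⁻ GM272, presumably through loss of methylation. Taking the preparations as supplied could therefore make a usable vector look useless.

We will record each contributor's host and remake every plasmid in TOP10F. Recipients will be washed in autoclaved Milli-Q water, pulsed with 1 µg of DNA at 1.8 kV in a 1 mm cuvette, and given 12 hours to recover. All cells will be plated, since even good yields amount to only tens of colonies per microgram. We will report every count, including zeros.

Host preference may vary with the vector and recipient. For each new pairing, TOP10F DNA will be compared with the same plasmid from any methylation-deficient host proposed, using 1 µg of each in three parallel runs with no-DNA controls. Vectors will be ranked on their TOP10F preparations, and each pairing's consistently better source will be adopted for routine work.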